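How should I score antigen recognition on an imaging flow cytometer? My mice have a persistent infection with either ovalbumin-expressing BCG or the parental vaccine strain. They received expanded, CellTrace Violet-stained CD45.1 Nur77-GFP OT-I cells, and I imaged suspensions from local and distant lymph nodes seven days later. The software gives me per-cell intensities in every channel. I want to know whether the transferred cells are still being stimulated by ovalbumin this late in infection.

The natural first move is to mask each donor cell and measure its green intensity. That risks a false negative, because expanded cells sampled after a week of chronic infection may show similar GFP regardless of antigen. Taking pictures does not fix this. GFP reflects fairly recent signalling, whereas dye loss accumulates over the whole week.

Select focused, single CD8 cells and find the donors by CD45.1. Avoid a violet-based mask, which would discard the cells that divided most. Use the unlabelled host CD8 population to define dye-negative intensity, then compute 100 × dye-negative donors / total donors per sample.

For each node type, take the mean with ovalbumin minus the mean with time-matched parental BCG. Call the response antigen-dependent if that difference stays positive across repeats, with experiment as a blocking factor. Distant nodes cannot supply the baseline, as antigen may linger there and divided cells recirculate. That movement also leaves the site of recognition open.

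The reporter problem is known from Toxoplasma and may not extend to BCG. Check whether GFP separates your two infections before giving it any weight.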